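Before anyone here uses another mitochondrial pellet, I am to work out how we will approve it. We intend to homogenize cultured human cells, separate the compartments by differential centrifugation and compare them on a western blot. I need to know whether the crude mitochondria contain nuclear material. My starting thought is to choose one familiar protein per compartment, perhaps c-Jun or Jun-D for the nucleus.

The usual approach treats any transcription factor as a stand-in for nuclei, but these two have a second address. In some cultured human cells, c-Jun and Jun-D also live in mitochondria and turn up in that fraction without detectable histone H3. I could end up failing pellets for containing their own proteins.

What I need is something mitochondria lack. Their DNA has no histone packaging, while nuclear chromatin is rich in H3, so H3 will reveal chromatin carryover. That is worth one more antibody.

I will run matched protein amounts from the nuclear, cytosolic and mitochondrial fractions, at most 21 µg, on a 10% SDS gel. After transfer to PVDF, I will start anti-H3 at 1:5,000, with anti-VDAC1 at 1:1,000 to identify mitochondria. For an H3-positive pellet, I would first try respinning or homogenizing more gently, then blot again.

Both Jun proteins come off my list. I will approve a pellet when it shows VDAC1 and no H3 beside a strongly H3-positive nuclear lane.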